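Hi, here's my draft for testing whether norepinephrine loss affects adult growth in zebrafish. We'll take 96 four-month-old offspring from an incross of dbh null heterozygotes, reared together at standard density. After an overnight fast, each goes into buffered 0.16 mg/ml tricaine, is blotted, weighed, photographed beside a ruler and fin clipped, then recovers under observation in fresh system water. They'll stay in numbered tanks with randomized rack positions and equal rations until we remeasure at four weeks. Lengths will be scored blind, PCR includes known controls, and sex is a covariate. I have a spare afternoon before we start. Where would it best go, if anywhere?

Shared rearing, randomized positions, blind scoring and PCR controls cover the usual sources of bias, and the fast keeps gut contents out of the weights. What do the handling steps do specifically to a fish without norepinephrine?

Tricaine immobilizes, but it also depresses ventilation and circulation. Blotting, weighing, photographing and clipping then add time out of water. Normal fish compensate partly through catecholamines, and dbh nulls lack the route to both norepinephrine and epinephrine. Norepinephrine also supports arousal, so a routine dose could leave them deeper and slower to wake. Buffering removes the acidity but not this vulnerability, and watching recovery only reveals trouble after the exposure.

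This is a risk rather than a certainty, but it falls on the roughly 24 fish you most need, or fewer if nulls survive poorly. Because genotypes come from the clips, you could process all 96 before learning that the casualties were mutants. Even survivors might feed poorly afterward, creating an apparent growth defect.

Would trying a few random fish settle it? Not reliably, since four fish would include no null about a third of the time. You need identified mutants, and skin swabs can provide DNA without anesthesia.

I would spend the afternoon on a small anesthesia trial with known genotypes. Use spare identified adults if available; otherwise swab about sixteen siblings and run your PCR, accepting that the trial may spill into the next morning. Take three or so nulls and as many wild types through the full procedure, one at a time, timing induction and return to upright swimming. Move any fish straight to fresh water and flush its gills if opercular movement falters.

If nulls recover like their siblings, gross sensitivity is unlikely and you can start as drafted. If they lag or need rescue, reduce the concentration and exposure until they recover promptly while still being unresponsive for the clip, then use that regimen for every fish at both measurements.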